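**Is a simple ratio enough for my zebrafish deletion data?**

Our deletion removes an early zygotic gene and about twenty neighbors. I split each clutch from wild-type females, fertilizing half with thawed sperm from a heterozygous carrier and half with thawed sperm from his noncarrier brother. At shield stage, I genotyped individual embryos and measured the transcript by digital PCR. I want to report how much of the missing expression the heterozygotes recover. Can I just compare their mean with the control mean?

**Best answer**

Yes, use the ratio of means. Divide the heterozygotes' mean transcript level by that of the two-copy controls to get R, then report 2R − 1 as the share of lost expression recovered. A ratio of 0.5 indicates no recovery, and a ratio of 1 indicates full recovery. Bootstrap for an interval, keeping the clutch structure intact, and check that the groups are at the same stage.

The time to distrust this calculation is when the deletion embryos come from carrier mothers and the controls come from normal ones. Losing a block of genes can affect how a female builds her eggs, which can push up even a zygotic transcript and mimic compensation. That situation calls for crosses in both directions, with the estimate taken from carrier fathers.

Your deletion arrived in the sperm, and both groups developed from the very same wild-type clutches. No egg was made by a carrier, so there is no difference in maternal genotype to remove. You can write up this estimate without waiting to raise carrier females.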